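A hasty reader takes a strong polymer band in cellulose's infrared spectrum as proof of heavy grafting. Yet separate crosslinked particles, caught when the cellulose is precipitated, give that band without being attached to it at all.

Similarly, titrating beads loaded with quantum dots promises more coupling sites than molecules can use, probably in part because the dots' coating is titrated too. Each measurement answers to more than its intended target.

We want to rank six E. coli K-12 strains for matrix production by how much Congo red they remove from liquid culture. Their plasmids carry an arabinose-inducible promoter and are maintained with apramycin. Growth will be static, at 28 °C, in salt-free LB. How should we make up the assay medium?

Depletion is just as undiscriminating, since every route out of solution raises the score.

| Case | Signal | Target | Extra |
|---|---|---|---|
| Cellulose | Polymer band | Graft | Particles |
| Beads | Titrated groups | Usable sites | Probably coating |
| Cultures | Missing dye | Matrix binding | Possibly precipitate |

Gentamicin can precipitate Congo red and must be omitted from dye cultures and controls. Apramycin, another positively charged aminoglycoside, might likewise inflate matrix estimates, but that needs testing.

Incubate cell-free medium containing 40 µg/mL dye with and without each additive, then spin at 14,000 × g for five minutes. A red pellet or lower supernatant absorbance at 490 nm indicates interference. If apramycin fails, confine it to the overnights, resuspend without it, and check plasmid retention by plating at the end.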